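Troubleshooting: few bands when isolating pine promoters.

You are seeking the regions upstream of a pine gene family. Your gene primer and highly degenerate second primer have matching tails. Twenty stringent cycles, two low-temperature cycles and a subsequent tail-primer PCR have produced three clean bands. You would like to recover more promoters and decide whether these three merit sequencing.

Clone all three, expecting real gene flanks despite pine's repetitive genome. Their likely advantage is needing one inefficient degenerate priming event, where unrelated fragments need two.

Adding low-temperature cycles to get more bands erodes that advantage. Stay at one to three, with five as the ceiling, and instead screen at least four degenerate primers with different 3' palindromes separately.

Evidence comes only from maize transposons, so reamplify single-primer controls and check clones for gene sequence beyond the primer. If the degenerate-only control smears heavily or forms bands, shorten the low-temperature stage to one cycle before trying nesting.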